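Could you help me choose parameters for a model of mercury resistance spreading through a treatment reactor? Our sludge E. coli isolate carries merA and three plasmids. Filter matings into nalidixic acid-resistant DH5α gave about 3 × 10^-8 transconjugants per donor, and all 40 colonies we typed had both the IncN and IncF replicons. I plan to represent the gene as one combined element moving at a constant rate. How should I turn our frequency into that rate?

The usual approach fits one rate to the product found in one recipient, but both that product and its rate could mislead you. At your frequency, you may be selecting rare rearrangements, and DH5α may reveal only some. Once formed, they could spread far faster than your model allows.

Establish the routes first. Mate about four independent donor cultures, each in parallel, with counterselectable DH5α, HB101 and a non-K-12 strain. Screen 20–30 colonies per recipient, across matings, for merA and all three replicons. Compare long reads with the donor's to identify fusions and transpositions. Recipient effects are not consistent across laboratories, so check for yours by keeping the tallies separate. Add another strain if they conflict.

Next, transform each product into one plasmid-free host and mate it into both a common recipient and its original recipient. A large increase argues for modelling two steps, formation and onward transfer. Estimate formation frequency as the initial frequency divided by the conjugative plasmid's own transfer frequency. Fit onward transfer from the second matings, and do not treat colony proportions as reactor rates.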